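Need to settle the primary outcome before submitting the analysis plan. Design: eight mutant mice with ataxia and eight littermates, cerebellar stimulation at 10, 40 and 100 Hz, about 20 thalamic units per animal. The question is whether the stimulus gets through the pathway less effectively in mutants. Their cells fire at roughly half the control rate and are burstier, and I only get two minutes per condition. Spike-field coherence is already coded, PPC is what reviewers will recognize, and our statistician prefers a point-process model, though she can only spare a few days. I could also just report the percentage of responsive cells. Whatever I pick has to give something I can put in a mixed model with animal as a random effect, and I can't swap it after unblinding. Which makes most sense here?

I'd use PPC against the recorded stimulus current, but define the outcome as ordinary PPC plus PPC on doubled phases. Cerebellar stimulation can lock thalamic cells to two opposite phases, particularly around 100 Hz. These cancel in ordinary PPC, so a strongly driven cell can score zero, and a change in histogram shape could pass for a transmission deficit. Doubling aligns the peaks. How common this will be in your mice is uncertain, but you can't swap later, and the sum covers both shapes. The larger of the two suits classifying responders, but noise biases it upward, more so in your slower mutants.

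Calculate both only from spike pairs in different time segments. This gives one continuous value per unit and frequency, and halving the spike count makes it noisier without biasing it. PPC over all pairs is inflated by dependence within bursts, which could hide a deficit in your mutants. Cutting each two minutes into segments of about two seconds and excluding pairs within a segment largely removes that.

Fit the sum with genotype, frequency and their interaction as fixed effects, and animal and unit within animal as random effects, adding an animal-by-frequency term if it converges. Make the genotype effect averaged across frequencies the primary test, with Holm-corrected contrasts at each frequency as secondary. Keep negative values, since truncating them restores the bias. PPC is skewed, so prespecify a permutation of genotype labels across animals, within litters, as the fallback.

Set a low inclusion threshold, say 50 spikes per condition, and report exclusions by genotype. Don't select units for significant locking. Also prespecify each PPC separately as a secondary outcome, with phase histograms, since two peaks still score lower than one equally sharp peak, and a sensitivity analysis using only the first spike of each burst.

Coherence depends on firing rate, and percentage responsive depends on statistical power, so both could make mutants look impaired with identical transmission. A point-process model with spike history and both harmonics is the best alternative, and would be my choice if your main claim were that input is weaker independently of intrinsic firing. But validating roughly 960 fits is a lot for a few days, so keep it secondary.

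I'd spend your statistician's time simulating trains with equal stimulus modulation but each group's rate and burstiness, with one peak and with two, to check that the pipeline doesn't invent a genotype effect and to estimate power. Word the outcome as thalamic phase locking, since lower PPC alone won't tell you where in the pathway the deficit lies.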